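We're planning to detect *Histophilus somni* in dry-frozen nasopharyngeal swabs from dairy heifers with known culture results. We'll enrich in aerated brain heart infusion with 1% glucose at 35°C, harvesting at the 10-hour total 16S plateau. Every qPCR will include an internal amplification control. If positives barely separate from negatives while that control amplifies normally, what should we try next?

PCR inhibition is the usual suspect, but a normal internal control would argue against it.

Look instead at judging a minority once, on the crowd's timetable, which lumps latecomers with true failures. Some rats that fail an early test of preferring a nicotine lever pass later, possibly because doses by then take more work. Your positive swabs could be misclassified similarly, and you might abandon a broth that works.

Extend the incubation before changing the recipe. Despite its reputation for needing CO₂ and supplements, *H. somni* can be enriched this way. On limited evidence it peaks around 14 hours, some six after *Mannheimia haemolytica* levels off. Pellet 1 mL at zero, then every two hours from 8 until at least 16. Plot *H. somni* by original culture status, since pooling can conceal its rise, and adopt the hour when positives peak and separate from negatives.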